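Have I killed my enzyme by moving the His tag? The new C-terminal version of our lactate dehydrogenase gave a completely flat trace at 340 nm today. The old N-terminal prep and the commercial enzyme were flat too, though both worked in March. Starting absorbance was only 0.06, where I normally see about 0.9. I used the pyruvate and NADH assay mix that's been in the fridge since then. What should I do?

Nothing here suggests you've killed it. The NADH in your mix has almost certainly degraded, which explains why both positive controls were flat too. Your usual absorbance of 0.9 corresponds to about 145 µM NADH in a 1 cm cuvette, while 0.06 means 10 µM at most, leaving essentially nothing to consume.

1. Discard the mix and make about 10 mM NADH in 10 mM Tris at pH 8.5, keeping it dark and on ice. A 1:100 dilution should read about 0.62 at 340 nm. Make fresh sodium pyruvate too, since it also deteriorates in solution.
2. Assemble the assay in your usual buffer with 150 µM NADH and about 1 mM pyruvate. Watch it for a minute before adding enzyme, and expect a steady reading near 0.9. If it is still low, check the wavelength, that the cuvette transmits at 340 nm and that you blanked without NADH, then try another bottle of powder.
3. Run the commercial enzyme first, followed by the N-terminal and C-terminal preps at matched protein concentrations. Try tenfold serial dilutions in cold buffer containing 0.1 to 1 mg/mL BSA, aiming for a fall of 0.02 to 0.1 absorbance units per minute. Too much LDH can consume all the NADH before you start reading, which also gives a low, flat trace.

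Only suspect the new construct if the controls work and its trace stays flat near 0.9 even with more enzyme. In that case, check the sequence, run a gel and assay a freshly desalted prep. If it remains inactive, add a short flexible linker or return to the N-terminal tag.

In future, keep only the buffer in the fridge, freeze the pyruvate in aliquots and make up NADH on the day.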